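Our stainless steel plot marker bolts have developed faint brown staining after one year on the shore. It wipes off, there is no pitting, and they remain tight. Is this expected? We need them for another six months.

Yes, this is expected. It is called tea staining, a cosmetic surface discolouration common on stainless steel exposed to salt. Bolts that are tight and unpitted after a year should easily last another six months, so leave them in place. They need no treatment.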